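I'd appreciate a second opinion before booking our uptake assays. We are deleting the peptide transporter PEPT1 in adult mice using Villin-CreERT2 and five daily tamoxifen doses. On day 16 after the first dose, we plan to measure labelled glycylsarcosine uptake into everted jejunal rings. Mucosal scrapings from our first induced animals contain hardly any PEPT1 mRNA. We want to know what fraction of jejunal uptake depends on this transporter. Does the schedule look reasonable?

Yes, keep day 16. An interval of about two weeks causes trouble when the targeted cells survive and hold on to protein made before deletion, as kidney tubule cells can for weeks. Your tissue is jejunum. Its absorptive cells are shed within about three to five days, taking their transporters with them, and your driver recombines in the crypt stem cells that replace them. By your assay date, the villi will have been renewed at least twice since the last dose, so there is no reason to add a longer wait or a booster.

Run the experiment in the ordinary way.

1. Give the same tamoxifen course to knockouts and floxed, Cre-negative littermates, balancing age and sex. Keep them on their usual food.
2. On day 16, take the same stretch of jejunum from every mouse at the same time of day. Evert it and cut rings in cold, oxygenated buffer.
3. Save adjacent mucosa for your routine confirmation of the knockout by qPCR and immunoblot.
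4. Incubate the rings with labelled glycylsarcosine at 37 °C and about pH 6, for a period within the linear range of uptake. Include an extracellular marker, such as differently labelled mannitol, to correct for adherent fluid.
5. Incubate parallel rings with excess unlabelled dipeptide to estimate the nonsaturable component.
6. Stop uptake with ice-cold buffer, then blot, weigh, solubilize and count the tissue. Express corrected uptake per milligram per minute.
7. Average the rings from each mouse, treating the animal as the replicate. Calculate the PEPT1-dependent fraction as 1 − (mean knockout uptake / mean control uptake), and report its confidence interval.

With deletion confirmed, you can read that fraction directly as the share of uptake lost without PEPT1 under your assay conditions.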